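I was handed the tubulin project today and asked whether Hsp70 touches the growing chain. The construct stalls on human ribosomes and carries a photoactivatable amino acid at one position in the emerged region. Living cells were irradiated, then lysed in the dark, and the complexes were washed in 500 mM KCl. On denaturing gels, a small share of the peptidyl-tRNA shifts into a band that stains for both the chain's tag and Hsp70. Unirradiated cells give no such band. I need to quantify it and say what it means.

My default is to treat the recovered chaperone as a minimum estimate of engagement, and the flaw in that habit is that purification can add binding. High salt can pull the 40S off a stalled human ribosome, and Hsp70 may then settle on newly exposed 60S proteins. If I were counting all the Hsp70 in the eluate, I would need to find out where it sat.

Here, though, the light was applied to living cells. The covalent bond formed before any salt was added, and it starts from a residue in tubulin itself. Any Hsp70 that attached to the ribosome during washing would come off in the denaturing gel and could not produce this shifted band.

So I will quantify as usual. Using the tag blot in its linear range, I will subtract background and divide the Hsp70-shifted signal by the total signal from tRNA-linked chains. Photocrosslinking captures only some contacts, so I will report that fraction as a lower bound on the stalled chains that met Hsp70 during irradiation.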